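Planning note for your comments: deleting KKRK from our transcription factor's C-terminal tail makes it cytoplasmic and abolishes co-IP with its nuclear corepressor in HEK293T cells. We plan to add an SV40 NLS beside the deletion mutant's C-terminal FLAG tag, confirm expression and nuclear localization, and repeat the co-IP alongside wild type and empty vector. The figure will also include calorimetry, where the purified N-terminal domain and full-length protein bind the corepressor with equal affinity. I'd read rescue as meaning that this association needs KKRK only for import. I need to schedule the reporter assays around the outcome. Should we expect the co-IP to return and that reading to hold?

Deleting KKRK could abolish the co-IP either by separating the factor from its nuclear partner or by removing part of the binding surface. The rescue is meant to distinguish these, but the SV40 NLS, PKKKRKV, itself contains KKRK. Adding it near the C terminus returns the deleted residues to roughly their original neighborhood, so rescue alone could reflect a rebuilt contact as well as restored import.

The question is then how much binding energy the tail supplies. A contact worth only 1.4 kcal per mole would change affinity about tenfold, and one important enough to eliminate a co-IP should be evident by calorimetry. Yet the N-terminal domain, lacking the entire tail, binds as tightly as the full-length protein. That leaves little room for a direct KKRK contact for the NLS to rebuild. It also makes it unlikely that a four-residue tail deletion misfolds the binding domain.

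A tail modification or bridging protein could matter only in cells, but nothing here calls for one, since direct binding is established and mislocalization already explains the loss. The partners might seem free to meet after lysis, but extraction typically dilutes them tens of times or more, so failure to associate there is unsurprising. The acidic FLAG tag could weaken an adjacent NLS, which the planned localization check would reveal.

The co-IP is therefore likely to return, provided the construct is nuclear and expressed near wild-type levels. Together with the calorimetry, rescue would support with good confidence the reading that this association needs KKRK only for import. The experiment can proceed as designed, with the reporter assays scheduled on that expectation.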